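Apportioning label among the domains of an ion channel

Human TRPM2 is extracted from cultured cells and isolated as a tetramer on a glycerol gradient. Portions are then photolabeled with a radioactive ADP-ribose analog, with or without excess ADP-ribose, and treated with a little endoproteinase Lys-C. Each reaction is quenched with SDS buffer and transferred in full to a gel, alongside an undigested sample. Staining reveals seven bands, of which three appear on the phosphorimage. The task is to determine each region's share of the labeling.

A hasty ranking by raw band darkness would count nonspecific labeling as binding and might treat a precursor and its product as separate regions. Ordinary lane analysis deals with both errors.

A further concern arises when a digest is fractionated and only the complex's peak is examined, since nicked complexes can shed labeled domains with little change in sedimentation. Here the gradient merely supplied intact channel. Everything produced by the protease went onto the gel, so that bias is absent and there is no reason to search gradient fractions or rescale the shares.

Begin by measuring the radioactivity and stain in each band, subtracting local background and staying within the linear range of both measurements. Confirm that the paired lanes have comparable loading and cleavage patterns.

Next, identify all seven bands by N-terminal sequencing or mass spectrometry. The four unlabeled bands deserve this effort because they help to set boundaries.

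For each channel fragment, subtract the signal with ADP-ribose from the signal without it. Divide this difference by the sum of the differences to obtain its share. Check the sum against competable label in the undigested lane, since tiny peptides can escape the gel. If labeling per unit protein mass is also wanted, subtract the label-to-stain ratio with competitor from the ratio without it.

Then arrange the fragments along the chain. Group each precursor with its products, and add their shares when they represent the same labeled region. An unlabeled fragment overlapping a labeled one narrows the candidate stretch, although ends estimated from mobility are imprecise.

Report these values as shares of the competable label recovered from the channel. They depend on crosslinking efficiency as well as occupancy, so they establish neither affinity nor the number of sites. Regions far apart in the chain can fold around one ligand.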